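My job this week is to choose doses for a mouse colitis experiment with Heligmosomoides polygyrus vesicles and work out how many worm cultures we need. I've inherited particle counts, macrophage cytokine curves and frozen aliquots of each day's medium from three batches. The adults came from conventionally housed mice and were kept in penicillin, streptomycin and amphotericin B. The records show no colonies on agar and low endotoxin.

Any dose I choose assumes that the particles and their activity come from the worms. These records don't establish that. Gut worms can carry mycoplasma through all three drugs. It generally won't grow on routine plates and has no lipopolysaccharide to register as endotoxin. It can also follow vesicles through filtration and purification, adding particles and stimulating TLR2. Both axes of my dose curves could be wrong by an unknown amount.

1. I'll send the daily aliquots for mycoplasma PCR. Until then, their status is unknown. Any batch containing a positive harvest is out of the calculation, since repurifying won't reliably rescue it.
2. For new material, I'll wash worms in 0.9% saline at 37 °C with ciprofloxacin at 10 µg/mL, penicillin at 200 U/mL, streptomycin at 200 µg/mL and amphotericin B at 1.25 µg/mL. They get seven fresh baths, four lasting 15 minutes and then three lasting an hour.
3. I'll renew serum-free RPMI daily with half those levels. The 5 µg/mL ciprofloxacin stays in throughout.
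4. Each day's collection must clear PCR and agar before pooling. I'll stop before the worms decline and check that different days have comparable activity.
5. This recipe has thin support, all from Ascaris, so my first run will include flasks with and without ciprofloxacin. I'll compare mycoplasma, motility and vesicle activity before scaling up.
6. I'll repeat the counts and curves with vesicle-only wells, depleted fractions and processed worm-free medium. I'll also measure stock endotoxin and multiply it by the fraction of well volume added.

Only then will I propose a pilot dose range. The number of cultures will be particles per dose, times doses per mouse, times mice, divided by usable particles per culture, with a margin for rejected harvests. The mouse order can wait for that figure.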